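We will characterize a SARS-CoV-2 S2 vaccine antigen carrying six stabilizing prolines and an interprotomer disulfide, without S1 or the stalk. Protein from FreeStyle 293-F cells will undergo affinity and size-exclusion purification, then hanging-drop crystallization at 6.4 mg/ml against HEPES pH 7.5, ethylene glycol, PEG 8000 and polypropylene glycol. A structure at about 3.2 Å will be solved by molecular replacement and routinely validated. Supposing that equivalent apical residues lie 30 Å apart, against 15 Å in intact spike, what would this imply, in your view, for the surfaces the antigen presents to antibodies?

Let's follow one trimer. In intact spike, S1 caps its apex and helps hold the central helices together. Our molecule has never had that cap. The prolines discourage refolding to the postfusion form, and the disulfide ties the protomers together, but neither necessarily clamps the tip. Through secretion and purification, we would expect it to flex open and shut.

Next it spends days in a drop with PEG and joins a lattice. Could its neighbors force it into a shape it never otherwise takes? Crystal contacts are individually weak, and usually select among shapes that are already accessible. To create a 15 Å increase in spacing from a firmly closed trimer, they would have to pay for breaking a stable interface. With S1 gone, there is a simpler explanation, especially as each protomer need move only about 9 Å outward from the axis. Near-neutral pH also gives us no acid trigger. Packing could well favor one degree of opening, so we should inspect the apical contacts, but a wholly artificial state is unlikely.

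Could the model mislead us? At 3.2 Å, side chains may be uncertain, but a helix displacement this large is readily resolved, and bias from a closed search model would work against finding it.

We would therefore conclude that the antigen can splay open at its apex and probably samples such states in solution. Besides the surfaces uncovered by removing S1, it can present inward-facing helical surfaces that are buried in closed spike, while epitopes spanning protomers at the apex may be disrupted some of the time. Epitopes within each protomer should largely survive. Antibodies to the exposed interior may bind virions poorly and neutralize weakly. The crystal does not tell us how often the trimer is open, which cryo-EM or hydrogen exchange could help establish.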